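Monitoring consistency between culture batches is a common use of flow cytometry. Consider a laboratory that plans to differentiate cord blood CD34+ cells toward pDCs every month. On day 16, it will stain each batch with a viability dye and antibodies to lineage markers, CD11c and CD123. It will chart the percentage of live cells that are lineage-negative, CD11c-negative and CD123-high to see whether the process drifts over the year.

The customary pDC gate takes all CD123+ CD303+ cells, and in such cultures it overcounts, because CD123-intermediate cells bind CD303 antibody largely nonspecifically unless thoroughly blocked. Counts made that way call for a comparison of blocking combinations.

This laboratory's measurement, however, uses no CD303 antibody and already excludes the intermediate population. False CD303 staining therefore cannot enter the chart. The laboratory should keep its ordinary staining procedure, place the CD123-high boundary consistently from month to month, and report the result as CD123-high frequency, just as planned.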